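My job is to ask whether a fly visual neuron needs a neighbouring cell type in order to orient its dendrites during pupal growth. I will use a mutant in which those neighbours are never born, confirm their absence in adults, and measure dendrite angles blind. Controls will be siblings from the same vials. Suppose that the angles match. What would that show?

Differences in rearing would be most people's concern, but the controls share the mutants' vials.

I do notice that I'm checking absence in adults to interpret something that happens in pupae. That can be treacherous, because cells still awaiting removal may keep working and hide their own importance. Hid ablation is a case in point: about half the membrane signal can persist two days after onset despite nearly complete adult loss, probably supplying contact cues. Such drivers must be chosen by their loss during growth.

But lingering requires that the cells existed. These neighbours are never born, so there is nothing to die slowly and no debris to clear. I'll confirm the phenotype in adults and compare angles as planned, with no pupal clearance series. Matching angles would show that, within my measurement's precision, the dendrites can orient without this cell type.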